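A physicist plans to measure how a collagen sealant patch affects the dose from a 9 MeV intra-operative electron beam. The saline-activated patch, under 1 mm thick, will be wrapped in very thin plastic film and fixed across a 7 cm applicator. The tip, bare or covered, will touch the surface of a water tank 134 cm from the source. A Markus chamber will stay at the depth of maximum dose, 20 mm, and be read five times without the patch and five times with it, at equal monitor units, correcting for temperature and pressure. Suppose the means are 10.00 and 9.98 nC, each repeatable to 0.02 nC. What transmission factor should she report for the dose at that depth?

I'll follow the electrons from the applicator to the reading. They first cross the film and the wet collagen, which together act like roughly a millimetre of water or less. Each loses at most about 0.2 MeV and scatters slightly. Almost none stop there, very little energy becomes bremsstrahlung, and in a 7 cm field those scattered away from the axis are largely replaced by others scattered inward. The patch therefore mainly moves the depth-dose curve up to a millimetre towards the surface.

Next they enter the water, and here I wonder whether the patch could push water aside, replacing material instead of adding it and so hiding its own attenuation. The displaced water would spread across the tank, so the total thickness above the chamber could indeed be almost unchanged. But that alters the effective depth by no more than about a millimetre, and the chamber sits on the broad maximum of the curve. There, I would roughly estimate that such a shift changes the dose by a few tenths of a percent at most. To conceal even a 2% loss, the chamber would need to be on the falling slope. Whether the patch sits on the water or in it, the answer is practically the same.

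Finally, the electrons ionise the air in the chamber. The small energy change barely affects the stopping-power ratio, while calibration, recombination and polarity factors effectively cancel. With monitor units matched and air density corrected, the charge ratio is the dose ratio.

She should report a transmission factor of 9.98/10.00 = 0.998, with an uncertainty of about 0.003 if 0.02 nC applies to each mean. That is indistinguishable from unity, so the patch needs no monitor unit correction for the dose at 20 mm in this beam.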